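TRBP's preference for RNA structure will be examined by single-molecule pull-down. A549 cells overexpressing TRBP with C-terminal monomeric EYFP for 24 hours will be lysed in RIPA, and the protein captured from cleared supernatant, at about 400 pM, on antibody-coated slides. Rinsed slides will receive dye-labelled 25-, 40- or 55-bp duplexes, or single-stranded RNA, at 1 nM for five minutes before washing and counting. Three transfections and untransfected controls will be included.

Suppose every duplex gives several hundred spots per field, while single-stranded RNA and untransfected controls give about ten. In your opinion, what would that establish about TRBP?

The first thing I would consider is what reaches the slide along with TRBP. EYFP is monomeric, has no appreciable affinity for duplex RNA and sits at the opposite end from the two main RNA-binding domains, so it is unlikely to create this preference. Partners such as Dicer or PACT could come along, but they would have to supply most of the binding to change the interpretation. Overexpression, RIPA extraction, dilution and rinsing all work against that. The untransfected control also shows that the antibody, surface and stray lysate proteins retain little labelled RNA.

RIPA's detergents could unfold some TRBP, but they are rinsed away before RNA arrives. Any lasting damage would be expected to lower the counts, and would hardly produce selective binding to three different duplexes.

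The final wash removes short-lived complexes as well as free RNA, so you count only what stays bound. Weak or transient single-strand binding could therefore be missed. That limits any claim of no binding at all, but the contrast of some tens-fold under identical handling remains informative.

I would conclude that captured TRBP strongly prefers double-stranded RNA over the single-stranded RNA tested, and that 25 bp is enough for stable binding under these conditions. Direct binding through its own domains is much the likeliest explanation, although formal proof would need purified protein or a binding-defective mutant. Similar counts at one concentration and time do not establish equal affinities for the three lengths, nor do they define the minimum length.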